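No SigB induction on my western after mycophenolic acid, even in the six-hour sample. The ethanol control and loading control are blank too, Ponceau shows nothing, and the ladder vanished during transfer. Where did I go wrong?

Your transfer failed, so this blot says nothing about SigB yet. Most likely the sandwich or leads were reversed, sending the proteins away from the membrane.

Coomassie-stain the gel if you still have it. An empty gel suggests reversed orientation, so put the membrane on the positive side. Less likely, the proteins passed through, which calls for a shorter run and a 0.2 µm membrane. If protein remains, check the current, contact and buffer. PVDF also needs wetting in methanol to bind.

Rerun your leftover lysates, transferring in a cold tank at 100 V for about an hour with 20% methanol, and check Ponceau before blocking. Keep the six-hour sample, since the response to mycophenolic acid tends to build over hours and stay high. When you next collect the ethanol control, include 15, 30 and 60 minutes, since that response is fast and often transient.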